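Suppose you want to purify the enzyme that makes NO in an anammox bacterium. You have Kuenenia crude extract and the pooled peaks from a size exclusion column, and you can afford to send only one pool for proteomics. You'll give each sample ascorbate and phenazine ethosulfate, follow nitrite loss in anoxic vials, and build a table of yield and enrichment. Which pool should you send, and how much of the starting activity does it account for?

That decision rests on your rates, so let the vials stand. You'll be tempted to shake out the inhibitory NO, but shaking has been seen to depress activity, and you could overlook a pool that matters. What helps is gas space. Put 0.3 mL of dilute sample mixture in a 20 mL vial, where diffusion should suffice, and follow it for two to four hours in darkness at 30 degrees. Treat the starting extract identically, then calculate recovery. The evidence against shaking is slim, and nobody knows the mechanism. Still, shake only if your own blank-corrected, side-by-side test favors it.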